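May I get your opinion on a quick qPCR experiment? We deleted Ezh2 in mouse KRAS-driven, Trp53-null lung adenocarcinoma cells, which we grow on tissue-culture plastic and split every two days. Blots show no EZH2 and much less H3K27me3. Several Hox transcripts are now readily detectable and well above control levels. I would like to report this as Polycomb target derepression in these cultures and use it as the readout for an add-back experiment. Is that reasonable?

Yes, go ahead. Hox genes become a poor readout when this cancer is grown as tumoroids, where their promoters retain H3K27me3 after Ezh2 deletion, and they stay silent in tumors too. Your cells are monolayers on plastic, where Hox derepression is the expected response, and your claim concerns only those cultures. Normalize to stable reference genes, compare independent null and control cultures, and report the increase as planned. For the add-back, measure the same transcripts with empty vector, wild-type EZH2 and a catalytic mutant, expecting only the wild-type enzyme to repress methylation-dependent targets.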